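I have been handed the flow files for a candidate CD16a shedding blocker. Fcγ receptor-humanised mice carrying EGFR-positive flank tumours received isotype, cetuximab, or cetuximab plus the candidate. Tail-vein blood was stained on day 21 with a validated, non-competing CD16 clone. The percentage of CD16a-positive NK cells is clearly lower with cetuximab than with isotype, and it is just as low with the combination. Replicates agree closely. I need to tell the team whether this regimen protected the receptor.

Could the low staining be hiding successful blockade? I would worry about that with cells taken from the tumour, where CD16a can fall under effective treatment, probably because synthesis and internalisation also change. But these are circulating NK cells, which are the appropriate readout, and cetuximab produced the loss that a working blocker should prevent. I can take the result at face value. I will calculate combination minus cetuximab alone from the per-mouse percentages, give its confidence interval, and report that this regimen showed no protection.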